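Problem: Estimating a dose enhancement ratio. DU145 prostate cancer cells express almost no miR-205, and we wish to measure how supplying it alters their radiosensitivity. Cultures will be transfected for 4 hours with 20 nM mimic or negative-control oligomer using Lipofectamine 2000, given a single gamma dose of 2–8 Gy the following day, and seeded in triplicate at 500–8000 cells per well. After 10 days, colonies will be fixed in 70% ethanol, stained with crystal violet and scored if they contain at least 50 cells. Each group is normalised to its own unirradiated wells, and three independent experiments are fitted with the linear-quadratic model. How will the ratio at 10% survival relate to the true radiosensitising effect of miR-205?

I start with what a clonogenic assay assumes: adherent cells that can be seeded singly, grow into discrete colonies, and reveal within the incubation whether they have kept their reproductive capacity. DU145 meets those requirements well. The assay also needs the modifier to be present while radiation damage is being dealt with, which makes me wonder about a mimic delivered only once.

It will certainly be diluted over ten days. But irradiation comes about a day after transfection, when the mimic is loaded and its targets are being repressed, and that repression typically lasts several days. Most double-strand break repair finishes within hours to a day, and lethal misrepair is largely expressed over the next few divisions. A cell sterilised then does not recover when the mimic fades. To hide much of the effect, miR-205 would have to act mainly on late colony growth, or through targets that take many days to decline. Slow turnover could trim the effect somewhat, but I doubt it would dominate.

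I also wonder whether miR-205, which promotes epithelial adhesion and can slow growth, might make cells clump or leave viable colonies below 50 cells. Normalising each group to its own unirradiated wells removes a simple change in plating efficiency, including transfection toxicity. Distorting the curve would take substantial clumping or many colonies stranded near the threshold. Proper trypsinisation should prevent the first. With a doubling time of roughly 30 hours, ten days allows about eight doublings against the six required, so a modest, temporary slowdown should be tolerable.

I therefore expect the ratio, calculated as the control dose divided by the mimic dose at 10% survival, to be a fair estimate of radiosensitisation by miR-205 under these delivery conditions. The 2–8 Gy range should reach or closely approach that survival level, and later loss of the mimic should not materially bias it.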